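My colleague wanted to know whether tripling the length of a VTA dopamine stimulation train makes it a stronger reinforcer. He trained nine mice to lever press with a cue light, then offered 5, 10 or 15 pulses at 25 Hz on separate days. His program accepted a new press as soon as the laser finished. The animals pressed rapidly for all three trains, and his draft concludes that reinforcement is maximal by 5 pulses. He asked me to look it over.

The conclusion is premature, because what has reached its maximum may be the speed of pressing. When stimulation is always on offer, a modest train can keep a mouse going flat out. The essential change is a lockout of about 1 s after train offset, which tests whether responding survives a short gap. I recommended the following procedure.

1. Keep the present schedule until rates are stable, then remove the cue light, which can support pressing by itself.
2. Use one pulse count per session, with successive 10-minute blocks at lockouts of 0, 1, 3, 10 and 0 s. A rebound in the closing block makes fatigue unlikely.
3. Record presses during trains and during lockouts separately, and reward neither.
4. Count presses in the second half of each block, take square roots, and test the pulse count by lockout interaction within mice. Avoid relying on rewards earned, which the schedule limits.
5. Extend the lockout slightly if every train holds near baseline. Reduce it if every train approaches extinction.
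6. Calculate duration as D = (pulses − 1)/frequency + pulse width. Five minutes permits about 300/(D + lockout) trains, with times in seconds. Short trains are therefore more available, so scarcity cannot explain less pressing for them. Confirm too that any lead for 15 pulses is not solely presses made during stimulation.

He should pilot this on his own rig, since the evidence for 1 s is thin and labs disagree. A 3 s wait can depress mouse responding even for long trains, yet rats trained gradually can persist at 20 s.

He could also try random ratios of 5–10. These can separate 50 Hz from 20 Hz in rats, though that concerns frequency rather than length. Demanding 15 presses can stop mice that would readily do that work for food.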